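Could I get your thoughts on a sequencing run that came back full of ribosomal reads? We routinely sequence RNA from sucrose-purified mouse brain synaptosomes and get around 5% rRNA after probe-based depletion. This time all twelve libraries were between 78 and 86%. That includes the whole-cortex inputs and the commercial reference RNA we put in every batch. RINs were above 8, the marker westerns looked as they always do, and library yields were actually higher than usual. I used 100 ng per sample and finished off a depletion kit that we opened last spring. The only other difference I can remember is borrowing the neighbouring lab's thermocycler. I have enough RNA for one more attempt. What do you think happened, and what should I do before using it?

Depletion failed, most likely because the old kit deteriorated. The failed reference clears your preps, and retained rRNA explains the higher yields.

1. Degraded enzyme or probes would need a fresh kit.
2. The borrowed cycler's ramp or lid settings could have spoiled hybridisation or digestion. Check its program against the protocol.
3. A master mix omission would also hit all twelve, so tick off additions.

Deplete 100 ng of reference RNA with a fresh kit on both cyclers. Compare 18S and 28S with undepleted reference by random-primed RT-qPCR, normalised to Gapdh, expecting a delay of roughly six cycles or more. If both pass, blame the old kit or mix. If only theirs fails, blame the cycler. If both fail, call the supplier.

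Use your samples only with a setup that passed, and check depletion again before sequencing.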